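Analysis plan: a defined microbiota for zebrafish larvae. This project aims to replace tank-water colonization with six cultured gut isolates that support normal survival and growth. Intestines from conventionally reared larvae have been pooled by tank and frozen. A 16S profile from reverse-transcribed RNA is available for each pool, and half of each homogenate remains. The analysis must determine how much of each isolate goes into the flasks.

We will first sequence 16S from the remaining homogenates' DNA and base the recipe on that. Each isolate's share of viable cells will equal its mean relative abundance divided by the sum for all six. Because rRNA per cell varies, the existing profiles could exaggerate the leader or rank another taxon first. The right strains in the wrong ratios can be worse than no bacteria. Recipe evidence is limited to insects and labs' findings vary, so we will check survival and growth against naturally colonized and germ-free larvae in replicate flasks.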